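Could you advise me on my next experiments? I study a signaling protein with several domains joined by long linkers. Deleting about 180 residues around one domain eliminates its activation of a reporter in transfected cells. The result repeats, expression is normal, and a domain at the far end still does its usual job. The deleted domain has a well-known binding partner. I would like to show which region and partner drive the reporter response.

So far you can claim an inactive mutant. A deletion that size may have disabled an adjacent element or sent the protein to the wrong place, and your controls exclude neither. Both the domain and its partner could be bystanders. I would proceed as follows, putting most effort into the first two steps and the replacements.

1. Using one isoform, trim progressively from each end to find the smallest active fragment. If it lacks your domain, the domain is not essential. Tag the constructs before comparing potency, since short ones may lose your antibody's epitope.

2. In the full protein, tile the 180 residues and both flanks with deletions of 10 to 25 residues, leaving no gaps. Subdivide those that lose activity.

3. Within each experiment, calculate retained activity as (mutant − empty vector)/(wild type − empty vector). Use the spread among replicates to tell weak activity from none.

4. Compare the series. A hit inside the original interval supports your assignment. A hit only in a flank, with an independently active fragment containing that flank, moves the assignment there. With no hits, use fragments to explore redundancy, spacing and folding.

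5. Replace each required segment with scrambled or unrelated sequences of the same length, particularly in linkers. Report a probable spacer if activity survives, and a probable sequence requirement if it does not. Do this even if every deletion across a linker fails, and test each activity separately.

6. Accept the map once the replacements are done and the required segment falls within your smallest active fragment. Check specificity too, because truncations can signal in normally unresponsive cells.

7. Now shortlist partners whose binding sites match. Disrupt different contacts with several small mutations, ideally confirming lost binding in your cells. Continued signaling argues against that candidate, though it will not identify the real one.

Within a compact fold, switch to surface substitutions, since any deletion may wreck it. How often large deletions mislead is unclear, so let these constructs decide your case.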